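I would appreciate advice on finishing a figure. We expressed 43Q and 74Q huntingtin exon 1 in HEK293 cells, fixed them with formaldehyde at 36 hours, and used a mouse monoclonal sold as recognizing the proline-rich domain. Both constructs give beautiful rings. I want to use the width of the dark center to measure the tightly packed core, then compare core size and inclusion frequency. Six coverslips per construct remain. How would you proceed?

Hold off on measuring cores. That dark width may be specific to your clone, since another antibody against the same domain can stain right through such inclusions.

1. Ask the supplier for the exact epitope. Rings are typical of clones binding the mixed segment between the proline repeats.
2. Most importantly, double-label the remaining coverslips with a rim-staining antibody and a pure proline-repeat antibody from different hosts. Run untransfected controls, and do no retrieval, which may disturb the comparison.
3. Try several repeat-binding clones on both constructs. One that works at the shorter glutamine length may stain poorly at the longer.
4. Take two-color profiles across inclusion centers. Tally every inclusion seen in either color, noting for each antibody whether it is outlined, filled or unstained.

If the partner lights up your dark centers, report that rim and interior differ in epitope availability, with general IgG exclusion unlikely. That would not identify the molecular cause. If every clone gives rings, say that penetration, masking and epitope loss all remain possible. Avoid converting brightness into protein amount, because closely spaced epitopes probably strengthen antibody binding.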